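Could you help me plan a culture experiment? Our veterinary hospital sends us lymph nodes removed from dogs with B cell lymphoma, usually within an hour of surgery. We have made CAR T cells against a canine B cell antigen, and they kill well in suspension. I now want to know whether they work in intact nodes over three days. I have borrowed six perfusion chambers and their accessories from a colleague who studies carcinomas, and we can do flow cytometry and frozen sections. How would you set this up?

The usual mount is a sandwich of collagen sponges, but it lets lymphocytes wash out and gives poorer viability. Your nodes could lose B cells without any killing, so embed them in 0.5% agarose instead.

1. Cut four 3 mm cubes per chamber. Use matched fresh pieces to measure cell number, viability and subset frequencies.
2. Embed the four cubes in 300 µL of 0.5% agarose at 40 °C, without sponges, and let it set.
3. Place the gel between the two adaptors and add 10 mL of medium. Alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses.
4. After 24 hours, add CFSE-labeled CAR T cells to the medium, giving a matched chamber untransduced cells. For a 1:1 ratio, multiply total tissue cells by the B cell fraction. Six million cells with 70% B cells would need 4.2 million T cells.
5. Leave the gel on. Although its pores seem too small, circulating CAR T cells can reach embedded tissue in low numbers and measurably deplete B cells.
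6. Harvest 48 hours later, saving the medium. Dissociate two cubes for flow cytometry with Annexin V, DAPI and subset markers. Section the other two to confirm entry, because flow also counts cells stuck outside.
7. Calculate retention as tissue cells divided by tissue plus medium cells, allowing for all four cubes and excluding added T cells. Normalize viability and subsets to that dog's fresh tissue.
8. Judge killing by live B cells relative to the untransduced control. Score infiltration separately, since more entry need not mean more killing.

The support for this method is limited and comes from human tonsil and lymph node. Split your first few canine nodes between agarose and sponges to check the benefit, and do not treat the responses as forecasts for individual dogs.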